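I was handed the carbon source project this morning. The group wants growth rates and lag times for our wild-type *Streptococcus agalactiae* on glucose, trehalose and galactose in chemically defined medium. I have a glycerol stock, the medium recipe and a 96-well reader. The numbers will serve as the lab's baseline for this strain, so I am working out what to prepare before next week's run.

Above all, I need the cells in the wells to still be wild type. My instinct is to get them used to the medium for a few nights. But that can enrich mutants of FabT, the repressor of fatty acid synthesis, sometimes in the first overnight. I could end up with flattering growth rates and replicates carrying different mutations. I will therefore switch media at the last possible moment.

I'll streak onto Todd Hewitt agar and put three colonies into separate Todd Hewitt overnights. Next morning I'll dilute into fresh broth, wait for an OD600 around 0.4, and freeze reference pellets. After two washes in sugar-free defined medium, the cells go into the plate at about 0.05. Wells without sugar will show background growth.

I'll leave the first one or two doublings out, fit where log OD runs straight, and record lag separately. If there is no steady slope, I can add two or three doublings in defined medium on the day of the run. I'll tally log2(final OD/starting OD) across all defined-medium steps. Going from 0.05 to 0.8 costs four generations, while an overnight and subculture could add ten or more.

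The plate itself can select, so I'll amplify and sequence *fabT* from the inocula and each condition's endpoints. I need whole populations, since a colony could miss a mixture. I'm looking for double peaks or the overlapping trace that follows a frameshift. Mutant height over the sum of both heights gives a rough fraction, though I can't exclude variants under 15–20% each.

Late growth, disagreeing replicates or improvement with passage will mean regrowing in Todd Hewitt and retesting to see whether the change persists. If longer culture becomes necessary, I'll passage wild-type controls alongside and sequence their genomes too.

The evidence is narrow, covering one background in one low-potassium glucose medium, and adding lipids is an untested fix. I'll allow defined-medium starters only if our own triplicates remain wild type after one and three passages in both media.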